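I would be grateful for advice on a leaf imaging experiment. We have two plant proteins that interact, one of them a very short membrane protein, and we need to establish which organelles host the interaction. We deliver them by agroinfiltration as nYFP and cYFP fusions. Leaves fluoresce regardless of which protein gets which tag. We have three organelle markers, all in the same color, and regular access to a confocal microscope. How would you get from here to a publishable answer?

Above all, infiltrate each of your two tag combinations with each marker and view the six mixes alongside one another. Add negative and single-fluorophore controls. Picking a favorite by brightness or tag size is risky because a fragment can close off one targeting route and leave another open. You would get convincing pictures of an incomplete distribution.

Treat expression as a second variable. Mix the three strains at OD600 0.1 each, about 0.3 in total, and examine living tissue after three days. Follow with a density series, because extra protein can appear in additional compartments or clump. The workable range must be found for your constructs.

Keep separate scores for each combination over three experiments. In roughly ten regions, calculate Pearson and thresholded Manders coefficients, using Costes randomization to assess chance overlap. Follow puncta over time to see whether they stay with the marker. Draw line profiles too, since YFP reaching outside an internal marker points toward an outer membrane.

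The tagged end is your third variable. Before drawing conclusions, move the fragment to the short protein's other terminus, which can send the complex to a different organelle altogether. Basic residues next to the membrane span are a candidate targeting signal. If some fluorescence matches nothing, bring in ER and Golgi markers.

Next, look at each protein by itself, fused to a complete fluorescent protein. A site occupied only with the partner may reflect recruitment, but joined YFP fragments scarcely separate and can hold a complex artificially.

Should the configurations conflict, publish each pattern. Remove or alter the candidate signal while tagging the far end. Losing the same compartment argues that the tag was masking it. Seek support from immunolocalization of untagged protein, and do not declare any organelle negative from one construct pair. There is too little evidence to say how common these discrepancies are, but they can conceal an entire compartment.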